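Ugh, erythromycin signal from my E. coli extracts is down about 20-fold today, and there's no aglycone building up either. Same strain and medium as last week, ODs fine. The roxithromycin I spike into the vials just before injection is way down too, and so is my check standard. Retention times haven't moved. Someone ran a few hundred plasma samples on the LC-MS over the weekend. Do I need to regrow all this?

No, don't regrow anything. Your check standard and the roxithromycin never went through the culture or extraction, so their drop points to the LC-MS. My best bet is a source fouled by the plasma samples, followed by phospholipids bleeding off the column and suppressing ionisation, then a partly blocked injector. Steady retention times suggest that the pumps and gradient are fine.

Put the extracts at -20 °C, tell whoever looks after the instrument, and work through this:

1. Spend two minutes confirming that your tune file, probe position, gas flows, divert valve timing and injection volume weren't changed over the weekend.

2. Infuse erythromycin or tuning solution directly, bypassing the LC, and compare with an earlier record. A weak signal puts the fault in the MS, while a normal one points to the LC.

3. If infusion is weak, let the source cool and clean the spray shield and cone or transfer tube following the manufacturer's procedure, usually with water and then methanol. Check that the needle sprays evenly. If that doesn't restore it, the ion optics may need an engineer.

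4. If infusion is normal, try fresh mobile phases and a clean column. If those fix it, replace the guard and wash the old column to waste with at least 20 column volumes of 1:1 acetonitrile and isopropanol, after rinsing out any buffer. Lower the flow to keep the pressure down.

5. If it's still low, check that the autosampler is drawing sample by weighing a vial before and after ten injections, and flush or replace the needle and seat if it falls short.

Once the check standard is back, run a blank, a fresh calibration and one of last week's extracts if you have one, then reinject the batch.

Meanwhile, compare today's erythromycin to roxithromycin area ratios with last week's. If the peaks are still well above noise and the ratios are similar, you have good provisional evidence that the cultures produced normally.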